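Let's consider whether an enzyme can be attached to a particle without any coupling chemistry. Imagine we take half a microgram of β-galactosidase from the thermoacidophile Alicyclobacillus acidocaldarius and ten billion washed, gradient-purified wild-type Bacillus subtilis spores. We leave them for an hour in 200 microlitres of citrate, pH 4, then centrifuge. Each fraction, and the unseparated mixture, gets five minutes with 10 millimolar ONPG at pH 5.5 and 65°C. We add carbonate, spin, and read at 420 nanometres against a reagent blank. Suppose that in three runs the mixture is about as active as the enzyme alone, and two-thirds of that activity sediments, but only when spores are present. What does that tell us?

Activity in the pellet need not automatically belong to the added enzyme. B. subtilis has β-galactosidase genes, and a reagent blank would not reveal a contribution from the spores. However, washed, purified dormant spores should have very little accessible activity, particularly at pH 5.5 and 65°C. To explain the result, they would have to supply two-thirds of the signal while also suppressing the added enzyme by almost exactly that amount, since the total is unchanged. That coincidence is implausible, although a spores-only tube would measure any small background.

The spores could also imitate product by scattering light at 420 nm. The final spin removes them, however, and appreciable residual turbidity, or colour extracted by the carbonate, would again make the mixture read higher than the enzyme alone.

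Finally, enzyme could reach the pellet without binding. Precipitation by the acidic citrate or sticking to the tube should also occur without spores, yet nothing sediments then. Liquid trapped in a pellet of roughly 10 to 20 microlitres would carry at most about 5 to 10% of the free enzyme, far short of two-thirds.

The results therefore show that the enzyme adsorbs to the spores without coupling chemistry and retains essentially all its activity in this assay. About two-thirds is spore-associated, corresponding to roughly 0.3 micrograms per ten billion spores. Whether it stays attached through washing, reuse or a rise in pH remains a separate question, because the partition was fixed at pH 4 before the assay began.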